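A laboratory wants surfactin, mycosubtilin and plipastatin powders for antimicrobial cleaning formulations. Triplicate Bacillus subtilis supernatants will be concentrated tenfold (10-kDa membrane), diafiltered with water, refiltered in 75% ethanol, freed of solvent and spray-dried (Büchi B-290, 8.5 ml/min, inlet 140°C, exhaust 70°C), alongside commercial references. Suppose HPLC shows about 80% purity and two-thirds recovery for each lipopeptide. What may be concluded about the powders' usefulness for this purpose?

Hot air could in principle damage the lipopeptides, but evaporation keeps droplets far below 140°C, and the dried particles reach roughly the 70°C exhaust temperature. These small cyclic molecules tolerate that and have no protein-like fold to lose. Inactivation would require chemical change, such as lactone opening in surfactin or plipastatin, which would normally shift their HPLC peaks. The missing third more plausibly reflects membrane, wall and cyclone losses.

Ethanol breaks up the micelles retained during aqueous filtration, letting monomers pass, and also precipitates proteins. Could it linger and mimic antimicrobial activity? That would require percent levels in the final solution, which is implausible after evaporation, drying and dilution. Micelles should re-form in water.

Diafiltration removes buffer along with impurities, so dissolution may depend on the formulation's pH. Surfactin precipitates in acid, but neutral to mildly alkaline conditions should avoid this.

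The process therefore gives reasonably pure powders that can be expected to retain their native activities and are credible cleaning ingredients. Surfactin should contribute mainly surfactancy, while mycosubtilin and plipastatin contribute mainly antifungal action. About 1.25 g of powder supplies 1 g of lipopeptide, with working doses and any disinfectant claim to be established in the finished formulation.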